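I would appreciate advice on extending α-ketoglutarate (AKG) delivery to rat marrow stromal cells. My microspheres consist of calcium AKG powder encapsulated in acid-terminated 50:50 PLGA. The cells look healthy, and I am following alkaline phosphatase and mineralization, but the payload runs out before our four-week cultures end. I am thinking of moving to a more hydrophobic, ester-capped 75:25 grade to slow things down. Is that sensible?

Yes, that is a reasonable next step. Pursuing hydrophobicity can backfire when AKG is polymerized with a diol, because degradation then delivers one diol for every AKG. In those materials, replacing octanediol with decanediol can turn an osteogenic particle into an inhibitory one. Your AKG is a salt trapped in PLGA, and both grades have backbones that break down into lactic and glycolic acids. There is no diol comonomer to exchange, so tune release in the normal way.

Prepare the 75:25 microspheres with diameter and loading as close as possible to your current batch. Measure encapsulated AKG, then follow release from both grades at 37 °C for four weeks. Sample frequently on the first day to capture the burst, and watch for a lag that could leave early cultures undersupplied.

Next, dose the cells at equal total AKG with your usual untreated, blank-particle and calcium-matched controls. Include cell-free wells for background mineral staining. Adopt the slower grade if it covers the culture period and maintains or improves differentiation.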